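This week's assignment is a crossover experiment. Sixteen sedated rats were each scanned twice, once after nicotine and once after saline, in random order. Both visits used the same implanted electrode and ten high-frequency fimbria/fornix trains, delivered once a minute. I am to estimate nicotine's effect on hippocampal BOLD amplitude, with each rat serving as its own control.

Simply subtracting visits could credit nicotine with a change of state. Around half of sessions start with a long-lasting hippocampal response, likely an afterdischarge, and their late responses are bigger too. Rats can switch between visits, so pairing does not cancel this.

I will judge every scan's first response separately, blind to drug, then average its last six trains. Paired comparisons will use rats whose visits match, class by class. Few pairs may remain, and nicotine might cause switching, so I will also show state counts and the result from all pairs.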